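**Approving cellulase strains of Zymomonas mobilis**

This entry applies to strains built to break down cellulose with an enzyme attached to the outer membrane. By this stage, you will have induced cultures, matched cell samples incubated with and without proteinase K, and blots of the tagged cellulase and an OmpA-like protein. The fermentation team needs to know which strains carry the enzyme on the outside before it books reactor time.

1. Probe those samples for a digestible, soluble periplasmic protein too. Troublesome fusions can let protease inside, nearly halving internal proteins while OmpA largely survives.
2. Compute treated/mock for cellulase and marker. Accept exposure only when the cellulase ratio is clearly lower across replicates, because leakage alone can explain matching losses.
3. Verify by staining unpermeabilized cells beside surface and periplasmic controls, which tests location independently.
4. Record whether the anchored protein tracks the soluble one, since this precaution rests on limited E. coli evidence and your host may differ.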